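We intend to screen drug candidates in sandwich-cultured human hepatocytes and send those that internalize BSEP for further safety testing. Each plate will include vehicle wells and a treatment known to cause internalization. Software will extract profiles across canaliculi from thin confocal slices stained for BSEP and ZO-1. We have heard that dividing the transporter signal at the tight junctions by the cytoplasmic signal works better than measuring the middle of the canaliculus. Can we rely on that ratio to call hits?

It is the first score to try, but its advantage for Bsep in duct-ligated rat liver may not carry over to drug-treated human cultures. In that tissue, doing without it costs separation on automatically selected profiles. Center/cytoplasm responds less strongly, inside/total discriminates much less well, and center/junction misses internalization. In a screen, a weak score could let a troublesome compound through.

The method can be built up from what a profile crosses.

1. A perpendicular line passes through cytoplasm, one canalicular edge, the lumen, the other edge and more cytoplasm. To cover them all, extract lines 8 µm long and 0.3 µm wide, at 0.1 µm per pixel, across straight, unbranched stretches.

2. ZO-1 marks the edges independently of BSEP, so select on that channel alone. Start with peaks 0.8–2.5 µm apart, heights within 15%, a valley under 20% of the lower peak, and flat tails. Check that this spacing suits your cultures.

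3. Acceptable profiles still vary in quality. Rank them with equal weight on peak symmetry and valley depth, retaining 20–30 per image. Without ranking, a junction ratio can differ even between controls.

4. The middle of the line holds both microvilli and fluid. Darkness there can mean either lost transporter or open lumen, which is plausibly why center scores do worse. Leave it out, and sum BSEP in a 0.5 µm window on each ZO-1 peak to obtain M.

5. Internalized protein enters the cytoplasm. Summing both sides, obtain N from 0.5 µm windows near the membrane and F from deeper 1 µm windows. Internalization therefore lowers **M/(N + F)**.

Before screening, calculate this ratio, center/cytoplasm and whole-profile variance on identical profiles from a few independent vehicle and positive-control cultures. Call hits with the measure that separates those groups most clearly while the vehicle cultures agree.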